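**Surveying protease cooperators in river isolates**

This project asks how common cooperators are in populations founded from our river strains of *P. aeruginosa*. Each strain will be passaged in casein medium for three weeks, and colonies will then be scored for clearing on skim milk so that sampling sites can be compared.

1. Retest halo-positive colonies. In PAO1, rpoS mutants clear milk yet cheat, probably by using neighbours' aminopeptidase while avoiding RpoS-dependent costs. River strains may behave similarly.
2. Patch about 90 onto ammonium-free M9 agar containing 0.5% N-acetyl-L-glutamate and 0.5% sodium pyruvate. Include each ancestor and its rpoS null to check that the plate distinguishes them.
3. Read after 24 hours at 37°C. If the controls differ, exclude weak growers and non-growers, confirming a few by sequencing and competition. Otherwise, count cooperators only after sequencing rpoS and testing solo growth on casein.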